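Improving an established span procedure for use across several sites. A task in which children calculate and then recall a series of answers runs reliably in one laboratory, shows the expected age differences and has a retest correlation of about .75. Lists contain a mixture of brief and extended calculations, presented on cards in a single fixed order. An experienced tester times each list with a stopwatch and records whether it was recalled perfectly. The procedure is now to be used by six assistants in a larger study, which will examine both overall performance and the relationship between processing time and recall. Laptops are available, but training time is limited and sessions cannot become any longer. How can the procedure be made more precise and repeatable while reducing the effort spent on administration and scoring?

I'd run it from a laptop program that handles instructions, practice, timing and scoring, keeping your established calculations and list lengths.

1. Present calculations singly, with the assistant pressing a key at each spoken answer. This separates processing time from recall time.
2. Have assistants enter calculation answers and recall, then automatically score the proportion recalled in position, crediting children's own wrong answers. Partial credit adds precision without extra trials.
3. Balance the positions of brief and extended calculations across lists, since order affects how long answers are held. Give everyone the same set.
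4. Vary the number of extended calculations per list, and model each answer's recall from its position, own calculation length and subsequent processing time. Extended calculations' answers tend to be harder to remember, and a fixed mix gives them shorter delays, masking forgetting.
5. Train assistants with a short script and one recorded session to check their timing.

Pilot against the cards with about 20 children, checking difficulty and session length, and retain the perfect-list score for comparison.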